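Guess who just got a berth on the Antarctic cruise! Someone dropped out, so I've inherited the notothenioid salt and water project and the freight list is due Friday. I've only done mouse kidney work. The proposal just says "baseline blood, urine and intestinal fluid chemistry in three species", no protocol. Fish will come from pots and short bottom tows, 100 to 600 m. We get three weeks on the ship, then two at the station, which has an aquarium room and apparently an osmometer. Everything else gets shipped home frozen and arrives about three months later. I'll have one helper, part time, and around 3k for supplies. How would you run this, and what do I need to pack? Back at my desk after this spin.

Congratulations! I'd take baselines from 10 to 12 fish per species, rested unfed in flowing seawater at habitat temperature at the station. Even without swim bladders, hauling can raise plasma salts and may push seawater into the gut. Allow about nine days, staggering sampling to check that values plateau. Confirm ship tanks, permits and ethics coverage now.

1. Favour pots, and sample a few fish on landing as insurance and for comparison. Without ship tanks, sample all immediately, log handling times and report values as affected by capture.
2. Anaesthetise with MS-222 (about 100 mg/L), bleed caudally and spin cold. Euthanise, aspirate the bladder, then tie off and drain the anterior and posterior intestine separately. Expect little urine, since these fish generally lack glomeruli.
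3. Measure osmolality at the station, expecting plasma around 550 to 600 mOsm/kg. Gut fluid well above plasma suggests seawater entry. Ask which osmometer it is, because antifreeze proteins can bias freezing point readings.
4. Spin gut fluid and measure pH and alkalinity fresh. Freeze duplicate aliquots and seawater at minus 80 °C for ions, shipping the sets separately.
5. Pack 300 syringes, 21 to 25 gauge needles, lithium heparin, 1,000 gasketed tubes, cryolabels, boxes, MS-222, ligatures, fine tubing, two dissection kits, pipettes, tips, insulated gloves, a pH microelectrode, buffers, titration acid, osmometer consumables and standards spanning 290 to 1,000. Borrow a minicentrifuge, pH meter and scale, and declare chemicals on Friday's list.

Practise bleeding and finding the bladder on local fish before you go.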